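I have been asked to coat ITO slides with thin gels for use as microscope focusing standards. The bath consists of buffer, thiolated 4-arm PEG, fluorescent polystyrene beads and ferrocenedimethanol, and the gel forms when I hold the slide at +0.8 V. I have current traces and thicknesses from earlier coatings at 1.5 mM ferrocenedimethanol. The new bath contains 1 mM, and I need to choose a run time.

Can I simply run longer to reach the old charge? That would worry me with live cells in the bath. They probably reduce the oxidized mediator before it crosslinks thiols, so below about 2 mM, charge can build up with hardly any gel. My particles are polystyrene, though, and inert beads do not consume the oxidant. That threshold has no bearing on this bath, which should gel at 1 mM. I will integrate the current, stop at the earlier charge as a first estimate, and adjust the time after my usual thickness check.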